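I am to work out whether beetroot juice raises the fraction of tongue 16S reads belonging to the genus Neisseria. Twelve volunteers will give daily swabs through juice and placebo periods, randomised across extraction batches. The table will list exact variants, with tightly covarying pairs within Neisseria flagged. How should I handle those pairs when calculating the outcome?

Batch effects come to mind first, but randomisation keeps them from lining up systematically with treatment. The flags invite me to decide what belongs together from what fluctuates together. That is unreliable when counting organisms, because separate populations may keep pace, while copies in one genome may drift as strains turn over. I could easily misjudge some pairs.

For that to matter, though, my outcome would have to depend on the grouping. It is a genus total, and both members of every flagged pair lie inside the genus. Merged or split, they contribute the same reads. I will sum all Neisseria reads, divide by each sample's total, and compare juice with placebo within volunteers.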